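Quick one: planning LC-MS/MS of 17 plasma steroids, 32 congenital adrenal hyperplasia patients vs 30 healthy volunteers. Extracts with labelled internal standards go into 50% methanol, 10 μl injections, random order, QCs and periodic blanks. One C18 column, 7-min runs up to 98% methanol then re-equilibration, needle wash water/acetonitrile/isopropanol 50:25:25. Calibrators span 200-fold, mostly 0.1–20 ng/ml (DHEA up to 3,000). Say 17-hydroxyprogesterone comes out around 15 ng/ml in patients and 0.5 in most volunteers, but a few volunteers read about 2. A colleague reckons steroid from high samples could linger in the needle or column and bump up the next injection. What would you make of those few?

I'd start with how much carryover it would take. To turn 0.5 ng/ml into 2, a preceding sample at 15 would have to contribute 1.5 ng/ml, or 10% of its signal. A properly working autosampler typically carries over roughly 0.1% or less, which would add about 0.015 ng/ml. Even a poorly controlled patient at 200 ng/ml would add only about 0.2 at that rate.

Nothing in your method suggests unusually bad carryover. 17-hydroxyprogesterone is neutral and elutes well before 98% methanol, so the column is cleared on each run, and the needle wash is half organic solvent. The high DHEA calibrators don't matter here, since DHEA has a different mass and transition. Carryover of 10% would also be obvious in your blanks, and with random order about half the volunteers would follow a patient, so you'd expect many raised values instead of a few. A glance at the injection sequence and blanks will confirm that without extra work.

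Meanwhile, 2 ng/ml is an ordinary concentration for some healthy people. The corpus luteum secretes 17-hydroxyprogesterone, so women in the luteal phase commonly reach roughly 1–3 ng/ml. Men can approach 2, particularly early in the morning, and an ACTH surge from a stressful blood draw can raise it too. Look at sex, cycle day and sampling time, along with progesterone and cortisol if they are on your panel. Progesterone of several ng/ml or more would point to the luteal phase. The usual screening threshold of about 2 ng/ml applies to early-morning samples, taken in the follicular phase in women, so these readings alone don't imply nonclassic disease.

I'd treat those few as real values, most likely reflecting cycle phase or time of day, and keep them in the healthy group. They are still about sevenfold below the typical patient, and I wouldn't change the wash or gradient because of them.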